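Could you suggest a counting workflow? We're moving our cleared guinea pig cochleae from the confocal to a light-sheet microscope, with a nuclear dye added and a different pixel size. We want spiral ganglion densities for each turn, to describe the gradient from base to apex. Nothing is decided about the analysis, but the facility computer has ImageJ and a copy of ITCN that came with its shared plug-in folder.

An inherited tool brings inherited decisions, including how little signal qualifies as an object. When that bar is low, the tally can reflect background as well as cells, and background needn't be uniform across a specimen.

Your copy could be either of two ITCNs. The one hosted on the official ImageJ website reportedly runs at threshold 0.0, with no way to change it. On confocal sections it counts around 1.6 times as many neurons as people do, probably by picking up feeble peaks, and the excess varies between turns. I'd suspect inflation on your images too, possibly enough to create a false gradient, though that needs testing.

Open the dialog and see whether there is a threshold field. If not, replace the plug-in with the UC Santa Barbara version. Try 0.1 first, converting a 17 µm cell diameter to your pixels and scaling the minimum distance to suit. Next, have someone count neurons blind in identical areas from every turn, which also tests whether the dye is bringing glial nuclei into the total. Divide manual by automated counts for each turn separately. The usual multiplier of 0.63 for counts at 0.0 is only a whole-cochlea estimate from confocal work, so build your gradient with your own turn-by-turn factors.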